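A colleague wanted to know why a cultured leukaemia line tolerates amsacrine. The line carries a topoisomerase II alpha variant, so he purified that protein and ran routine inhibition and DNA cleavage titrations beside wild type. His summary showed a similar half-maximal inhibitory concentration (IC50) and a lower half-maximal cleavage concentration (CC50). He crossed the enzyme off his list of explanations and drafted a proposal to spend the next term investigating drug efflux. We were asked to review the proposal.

These numbers come from locating each curve's midpoint relative to its own maximum. A variant whose drug-induced cleavage has collapsed can therefore show a low CC50 while catalysis remains normally inhibited. He has not yet excluded the enzyme.

Before pursuing efflux, he should requantify saturating titrations as percentages of input DNA, with matched enzyme and DNA and comparable drug-free activity. He should subtract each enzyme's drug-free baseline from its plateau, then divide the variant's result by wild type's. A markedly reduced ratio across replicates supports a resistant enzyme, which could explain the tolerance.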